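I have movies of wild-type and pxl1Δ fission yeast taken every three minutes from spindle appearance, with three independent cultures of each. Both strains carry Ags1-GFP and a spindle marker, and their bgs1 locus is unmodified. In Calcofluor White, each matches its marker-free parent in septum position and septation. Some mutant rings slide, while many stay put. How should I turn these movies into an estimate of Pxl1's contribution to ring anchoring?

Track each ring from its first visible position and compare the two strains directly. Following the same ring over time separates one that slid from one that formed off center.

In every frame, measure cell length L and the distance from the ring to one chosen tip. Report the change in that distance as a percentage of L. For the final septum, use the distance d to the nearest tip and calculate the offset as 100 × (L/2 − d)/L. Include the stationary rings, plot both distributions, and give the fraction of offsets above 10%. Then report mutant minus wild type with a confidence interval across cultures.

This comparison would probably understate Pxl1's role if you had followed rings with GFP-Bgs1, because that fusion partly corrects the mutant while leaving normal cells centered. Your Bgs1 is unmodified, however, and your staining already shows that the markers leave the phenotype intact. You need no additional strains or correction. Present the measured difference as the effect of deleting pxl1.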